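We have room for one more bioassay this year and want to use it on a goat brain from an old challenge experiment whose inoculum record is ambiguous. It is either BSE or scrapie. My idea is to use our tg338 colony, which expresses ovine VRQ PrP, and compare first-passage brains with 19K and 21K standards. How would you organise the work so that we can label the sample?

Make tg338 one of three hosts, because its most useful result is how poorly it transmits BSE relative to the others. Nearly half of transmitting classical scrapie isolates give 19K in VRQ mice, just as goat BSE does. Switching to tgShpIX would not settle things, since goat BSE sometimes gives 21K there.

Divide one homogenate among tg338, an ovine ARQ line and bovine PrP mice. Efficiency is the proportion infected times a factor for mean survival. Use 1.00 under 200 days, 0.83 in the 200s, 0.67 in the 300s, 0.50 in the 400s, 0.33 in the 500s and 0.17 thereafter.

Try this on your old reference data first, moving each mean by its standard error. Trust it only if BSE stays well clear of every scrapie.

Expect BSE to leave tg338 about 0.5 or more behind each of the other lines. Then examine every positive brain, looking for mostly diglycosylated PrPSc in bovine PrP mice. Scrapie-derived 19K carries much less sugar.

Label the sample when both kinds of evidence agree, and otherwise leave it unassigned.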